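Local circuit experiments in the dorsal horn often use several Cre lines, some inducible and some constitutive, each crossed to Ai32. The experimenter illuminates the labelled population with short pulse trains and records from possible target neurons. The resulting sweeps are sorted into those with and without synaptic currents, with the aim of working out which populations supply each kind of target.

1. Leave inducible lines three weeks or longer after tamoxifen, because light responses at one week are likely to be subthreshold. Only one line underpins this timing, so track photocurrent over time in yours.
2. For every population, including constitutive lines, count spikes per pulse from rest at 0.1, 2 and 10 Hz. Use your own preparation and light. Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently illuminated slices follow 10 Hz, for untested reasons.
3. Map at a verified rate, since a neuron that never fires looks unconnected.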